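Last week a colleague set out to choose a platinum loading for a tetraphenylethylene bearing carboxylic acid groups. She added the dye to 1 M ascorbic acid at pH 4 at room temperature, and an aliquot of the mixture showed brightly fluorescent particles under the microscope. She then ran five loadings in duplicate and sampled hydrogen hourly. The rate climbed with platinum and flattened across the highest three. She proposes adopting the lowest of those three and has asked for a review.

Adopt the lowest loading on the plateau, after an ordinary confirmation with a fresh batch. Her reading of the curve is sound.

Concentrated ascorbate causes trouble when it dissolves a flexible cationic emitter, probably by exchanging its counterion. The dye then goes dim and inactive until a charge-diffuse anion reassembles it. Her dye carries carboxylic acids, for which acidity is the trigger, and she has seen emissive particles in the reaction medium itself. An iodide titration would address a problem she does not have.

She can finish as follows.

1. Prepare one fresh suspension by the same procedure, check its pH, and stir it while dispensing so that every vial receives equal dye.
2. Set up the chosen loading and its two neighbours in triplicate. Match the liquid and headspace volumes, making up differences with the medium in which the platinum is supplied.
3. Include a dark vial, one without dye and one without platinum.
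4. Seal the vials and purge each with nitrogen for the same time. Illuminate at a measured intensity, holding temperature and stirring constant and varying which loading occupies each lamp position.
5. Calibrate the chromatograph with known hydrogen mixtures. Sample at fixed intervals, convert the readings to moles, and correct for gas withdrawn.
6. Fit the linear portion of each time course. Divide the slope by dye mass to obtain mmol per gram per hour, and report the mean and spread.
7. Keep the proposed loading if its rate matches that of the higher neighbour within experimental scatter. Otherwise, move up one level.

The plateau most simply means that something other than platinum supply now limits the rate, so further metal adds cost without benefit. Her report should state the dye concentration, pH and irradiance, since the best loading may shift if those change.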